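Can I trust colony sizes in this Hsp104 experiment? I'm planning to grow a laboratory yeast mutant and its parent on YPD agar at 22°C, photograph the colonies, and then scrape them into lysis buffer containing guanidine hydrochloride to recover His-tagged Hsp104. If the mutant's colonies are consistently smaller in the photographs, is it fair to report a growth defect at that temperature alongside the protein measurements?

Compare the mutant with its parent directly from the photographs, as you intend. Guanidine confuses such comparisons when yeast grows on it in the cool: 3 mM in rich agar inhibits wild-type laboratory strains at about 22°C, while scarcely affecting them at 30°C. Your cells first meet it in the lysis buffer, after their growth has been recorded, so it cannot influence colony size. Keep the plates at 22°C and report consistently smaller mutant colonies as a growth defect at that temperature.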